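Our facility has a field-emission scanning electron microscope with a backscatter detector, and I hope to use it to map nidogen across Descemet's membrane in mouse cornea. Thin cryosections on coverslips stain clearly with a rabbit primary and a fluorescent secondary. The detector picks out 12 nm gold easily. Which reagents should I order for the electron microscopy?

**Best answer:** Buy unconjugated goat anti-rabbit IgG and 12 nm gold anti-goat IgG. Block with IgG-free BSA, then apply your primary, the unconjugated antibody, and the gold, with washes after each. Descemet's membrane is tightly packed matrix, so anti-rabbit gold may barely reach primaries that a fluorescent secondary finds easily. No detector can recover gold that never bound. The intervening antibody may get inside and offer additional, reachable binding sites. This is an extrapolation from limited kidney evidence, so get some anti-rabbit gold too and compare counts with two-layer and no-primary coverslips.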